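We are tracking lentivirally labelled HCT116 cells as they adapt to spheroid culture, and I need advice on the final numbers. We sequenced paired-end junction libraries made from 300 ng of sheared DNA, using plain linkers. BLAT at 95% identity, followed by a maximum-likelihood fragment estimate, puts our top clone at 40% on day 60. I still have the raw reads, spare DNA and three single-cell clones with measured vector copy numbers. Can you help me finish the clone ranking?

Realign the raw reads with BWA-MEM and no whole-read identity threshold, because your true leader may be missing. One flank that disagrees with the reference can cost a clone nearly all its reads.

Accept alignments of at least 60 bases whose first three bases beyond the vector match exactly, and demand high mapping quality within repeats. Set ambiguous hits aside and merge positions within roughly seven bases.

Next, calculate each site's fraction of both reads and fragments. Abundant clones repeat shear lengths, and correction does not fully recover them. If the leader's read fraction is much higher, reads are probably closer, although PCR can bias them. To settle it, remake libraries with unique molecular identifiers in the linker and use each site's share of distinct identifiers.

Support for this comes from one cell line, so test it in yours. Your clones should each yield k major sites near 1/k for k copies. Dilute a single-copy clone into polyclonal DNA, including 50% and 75%, and fix the settings that best recover those proportions without dropout.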